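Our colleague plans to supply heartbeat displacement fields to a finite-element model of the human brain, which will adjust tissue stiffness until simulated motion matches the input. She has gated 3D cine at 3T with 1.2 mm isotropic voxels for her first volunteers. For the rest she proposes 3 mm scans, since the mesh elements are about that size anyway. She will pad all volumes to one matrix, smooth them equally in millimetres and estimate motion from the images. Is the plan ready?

The acquisition needs changing. Phase-based optical flow (3D q-aMRI) estimates larger human brain displacements from voxels coarser than about 1.8 mm, and her padding and smoothing will not remove the increase. The model would absorb that protocol difference into its fitted stiffness, making the later volunteers seem mechanically different.

She should acquire everyone at 1.2 mm, estimate motion with fixed settings, and only then transfer the finished fields to the mesh. Any 3 mm acquisitions should stay out of the pooled fits.

Is that sure to give the model correct inputs? She can rely on it to remove the voxel-size mismatch, and it keeps her within the 1.2 to 1.8 mm range where the fields look consistent. It does not prove that they equal the real motion, because fine scans are estimates too. She should therefore describe the stiffness values as fitted to apparent displacement.

I would approve the project once the 3 mm acquisition is replaced by her original 1.2 mm protocol.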